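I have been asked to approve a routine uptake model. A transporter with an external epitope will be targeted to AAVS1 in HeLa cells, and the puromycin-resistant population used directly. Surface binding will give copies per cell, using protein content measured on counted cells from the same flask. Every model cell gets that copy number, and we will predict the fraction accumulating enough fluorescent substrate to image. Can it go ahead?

The familiar worry is a borrowed value for protein per cell, but ours will come from the same flask. I am less comfortable with treating individuals as identical because they were made the same way and passed the same test. Passing a test for one property doesn't establish the amount of another, and a bulk assay hides whatever differences remain.

Here the test is puromycin survival, and the property I need is transporter number. If the mean is adequate but many cells have none, we will predict too many labelled cells and too little uptake in those that work. We could then mistake dark cells for evidence of efflux.

I know that single-site integration with selection doesn't guarantee clone-like behaviour, because Flp-In pools of certain GPCRs contain everything from undetectable to very high expressers. With no known cause, I can't say whether a transporter at AAVS1 will do likewise. I can only say that its distribution is unknown, so I won't approve the uniform model alone.

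I'll ask for runs at the same overall mean with negative fractions of 0, 0.25 and 0.5, dividing that mean by the positive fraction for the expressers and varying their CV from 0.35 to 1.5. If the prediction shifts, we must stain the epitope on chilled live cells and run flow cytometry against parental HeLa. One tight positive peak would justify a narrow model. Otherwise we'll resample the background-corrected intensities, scaled to the binding mean.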